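Mapping the protein MPP8 across the genome is meant to locate HUSH, the gene-silencing complex that contains it. However, MPP8 also binds without HUSH, and can accumulate where the complex is disappearing. Replicates merely confirm the misleading gain, whereas measuring the defining subunit, TASOR, reveals the loss. In general, precision cannot establish whose signal is being measured.

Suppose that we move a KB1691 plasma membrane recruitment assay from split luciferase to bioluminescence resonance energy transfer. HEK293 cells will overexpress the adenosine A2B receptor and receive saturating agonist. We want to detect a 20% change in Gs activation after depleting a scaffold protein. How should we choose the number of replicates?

This calculation assumes that one indicator has one source. Where it has two, the second is added to the first, along with its variability and its response to treatment. KB1691 stands where MPP8 did, with Gq/11 as the other source. A change in Gq/11 could imitate or conceal the Gs effect, however many wells are used. The new optics probably inherit this problem, although that needs testing.

In split-luciferase assays, KB1691 reports Gq/11-dependent activity from receptors that couple to both families, as A2B does. The remedy here is to silence the extra source. Run a pilot in control and depleted cells, with 30 minutes of either 1 µM YM-254890, a Gq/11 inhibitor, or matched DMSO, maintained throughout the read. Unless the traces coincide, keep the inhibitor in the main experiment, and calculate replicates from the size and between-day variance of the remaining response.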